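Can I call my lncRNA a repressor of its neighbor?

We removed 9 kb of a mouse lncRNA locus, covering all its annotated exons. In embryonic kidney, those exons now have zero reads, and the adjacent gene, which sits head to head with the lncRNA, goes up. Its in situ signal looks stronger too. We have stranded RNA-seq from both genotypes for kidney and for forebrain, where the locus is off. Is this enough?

Accepted answer: Not yet. Your deletion may have removed terminators while sparing unannotated promoters. The resulting longer RNAs can enter even a divergent gene, raising counts and in situ signal without activating its promoter.

Most importantly, view uniquely mapped kidney coverage on each strand, in both genotypes, across the interval and both flanking genes. Zoom in on weak signal. Locate wild-type starts and ends, using CpG islands as promoter clues. Does anything that formerly ended inside the deletion now reach your gene?

If so, test stranded counts between genotypes in two shared windows: surviving promoter to first breakpoint, and second breakpoint to neighbor. Calculate reads / (window kb × millions of mapped reads) and compare that with the neighbor's gain. Assemble mutant reads de novo, then confirm continuity by strand-specific RT-PCR. A change in forebrain, if that promoter is silent there, needs another explanation.

Report any extension as an effect of this allele. How often extensions cause such changes is unknown, and restoring a terminator would test yours. If good coverage shows none, you must still distinguish the RNA from its transcription and DNA elements.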